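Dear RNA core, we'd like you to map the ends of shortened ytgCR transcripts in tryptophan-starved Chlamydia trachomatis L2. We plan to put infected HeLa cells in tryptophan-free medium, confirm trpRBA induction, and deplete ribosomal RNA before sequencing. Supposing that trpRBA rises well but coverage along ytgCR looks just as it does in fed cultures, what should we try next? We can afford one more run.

Dear colleagues, your treatment's strength is borrowed from a different target. Whatever needs a bigger push than that target will stay at baseline and seem incapable of responding. Neuroscientists meet this when labelling cells: a dilution of activating vector that lights up hippocampal neurons can leave cerebellar Purkinje cells dark, although they are infected.

Your trpRBA signal likewise shows that the treatment arrived, but not that it was enough. Residual host tryptophan probably sustains tRNA charging, so deeper sequencing could spend your last run on another misleading negative.

Medium withdrawal can give roughly 100-fold trpRBA induction, and even persistence, with no detectable drop along ytgCR. Next, add 120 µM indolmycin to the tryptophan-free medium from 8 to 28 hours after infection, with fed and vehicle controls. Check by RT-qPCR that ytgD:ytgA, an established sign of downstream transcript loss, falls below the control values. Send us the RNA once the ytgCR 3′:5′ ratio falls too.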